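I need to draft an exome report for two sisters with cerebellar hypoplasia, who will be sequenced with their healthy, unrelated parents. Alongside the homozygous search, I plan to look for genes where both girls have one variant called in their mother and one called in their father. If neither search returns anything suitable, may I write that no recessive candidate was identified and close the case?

That wording needs one more search behind it. Your rule drops a true compound heterozygote if either parent's allele is missed, even when both variants are called in both girls. This has happened in exome data with a splice-region variant in ATG12.

Set the parents aside and list every gene where the sisters share at least two heterozygous variants rarer than 1%. Keep splice-region variants and genes without a disease association. Then add parental origin, holding on to any pair with a variant that seems to come from nobody.

Looking at both parents' reads there is a useful next move, as the allele can be visible without having been called. If a neighboring homopolymer is what tripped the caller, this search recovers the gene, and it does so equally if the fault lay elsewhere. Verify a promising pair by Sanger sequencing in all four relatives, and follow up a predicted splice effect with RNA testing.

Describe this search in the report's methods, and leave the conclusion unwritten until its candidates have been resolved.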